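A chemist naturally assumes that lowering pH by one unit slows base-catalysed hydrolysis tenfold. Polymers of dimethylaminoethyl acrylate gain much less protection, probably because their crowded amino groups create a different local environment. The general point is that a scaling law describes the substances used to establish it, and may exaggerate another substance's response.

Consider a case from imaging.

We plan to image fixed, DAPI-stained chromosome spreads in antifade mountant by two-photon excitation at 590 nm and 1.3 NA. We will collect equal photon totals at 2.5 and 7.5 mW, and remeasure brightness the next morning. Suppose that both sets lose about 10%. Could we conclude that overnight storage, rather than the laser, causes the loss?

The inference assumes a familiar scaling, and so inherits the behaviour of other substances. Power replaces pH, and cubic bleaching replaces the tenfold rule. Expecting triple the damage per image, we would take equal losses as clearing the laser.

Yet equal losses are plausible from bleaching alone. On limited evidence, this preparation's bleaching exponent is above 1 but no higher than 2, for unknown reasons, and its signal exponent is about 1.7. Tripling power speeds fading 3–9 times, giving a calculated dose of 0.5–1.4 times at equal counts. Measure brightness immediately before and after each acquisition, and store briefly measured control spreads alongside to isolate any overnight loss.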